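Read hastily, equal transport in two malaria cultures says that the protein depleted from one is unimportant. But the engineered control, kept on a drug to maintain that protein, can be defective too, possibly because expression never fully recovers. Only the unmodified parent reveals their shared loss.

A drug can look feeble in infected mice for a related reason. Its vehicle, DMSO with polyethylene glycol, can suppress bacteria and inflammation unaided, leaving less to cure. Each time, a small difference hides a large effect, because the baseline already contains some of it. Keep that in view as we choose a control.

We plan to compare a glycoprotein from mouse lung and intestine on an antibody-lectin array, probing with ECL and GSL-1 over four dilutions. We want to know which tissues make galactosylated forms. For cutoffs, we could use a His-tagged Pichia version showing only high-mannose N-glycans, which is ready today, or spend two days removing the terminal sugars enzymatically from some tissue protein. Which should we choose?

The first option asks us to trust a different preparation to be silent. It corresponds to the engineered culture or the vehicle, and if it responds, we could wrongly declare that a tissue adds no galactose.

No analogy could tell you which lectins are affected. It happens that ECL, GSL-1 and EEL can all bind high-mannose yeast protein, with ECL and GSL-1 signals sometimes surpassing a galactosylated form's. The cause is unproven and findings vary between labs, so check yours against buffer alone.

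Spend the two days. Use β1-4-galactosidase for ECL, and α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Include mock digests, confirm removal independently, and make sure capture is unchanged. Digested wells should approach buffer levels, so investigate any that don't. For each lectin, take their mean plus three standard deviations, and require positives both to exceed it and to lose signal with the enzymes.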